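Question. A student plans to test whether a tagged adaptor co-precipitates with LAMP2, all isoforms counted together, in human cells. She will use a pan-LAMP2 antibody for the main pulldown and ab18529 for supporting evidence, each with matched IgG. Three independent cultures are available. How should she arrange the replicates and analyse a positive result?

Model answer. One reagent is sold as selective among close relatives. Such reagents mislead if they collect a second relative and the conclusion names only the first. Indeed, ab18529 recovers substantial LAMP2A, probably by cross-reaction, so assigning a partner to LAMP2B would require a LAMP2A blot and knockout.

Her claim, however, concerns LAMP2 as a whole. An adaptor arriving on LAMP2A supports it just as well as one arriving on LAMP2B, so no isoform controls are needed.

She should lyse the three cultures separately, divide each equally among the antibodies and IgG, and quantify unsaturated adaptor bands. Each culture counts as one replicate, and consistent enrichment over IgG is reported as co-precipitation with LAMP2.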